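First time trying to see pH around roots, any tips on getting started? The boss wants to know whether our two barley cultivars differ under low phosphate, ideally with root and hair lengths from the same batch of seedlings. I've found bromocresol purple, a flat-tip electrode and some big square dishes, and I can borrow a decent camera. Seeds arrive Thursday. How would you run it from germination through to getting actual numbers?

I'd grow seedlings on paper, photograph the roots, then lay the same plants on indicator gel, using the dye to locate pH changes and the electrode for numbers.

- On Thursday, sterilise seeds in 1% hypochlorite for 10 minutes, rinse well and germinate on damp paper in darkness for two to three days. Start twice what you need.
- Grow ten per cultivar per treatment on upright germination paper at about 20 °C, roots shaded, for 10 to 14 days, since seed reserves delay deficiency. Use half-strength Hoagland with 10 or 500 µM phosphate, balancing potassium with KCl. Keep nitrogen identical, as it strongly affects root pH.
- Photograph roots in shallow water with a ruler. Take hair close-ups 2 to 4 cm behind the tip, ideally under a stereoscope, and trace both in Fiji.
- Pour 3 mm sheets of 0.75% agarose with 0.006% bromocresol purple in unbuffered, phosphate-free nutrient solution at pH 6.0. Once set, gently press the roots on and cover them, leaving shoots lit.
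- Photograph after two hours, or longer if faint. Yellow means acidification and purple means alkalinisation. Take electrode readings at the tip, hair zone and root-free gel.

Analyse pH differences from the root-free gel, with seedlings as replicates, testing for a cultivar by phosphate interaction. Practise on spares first to settle the timing.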